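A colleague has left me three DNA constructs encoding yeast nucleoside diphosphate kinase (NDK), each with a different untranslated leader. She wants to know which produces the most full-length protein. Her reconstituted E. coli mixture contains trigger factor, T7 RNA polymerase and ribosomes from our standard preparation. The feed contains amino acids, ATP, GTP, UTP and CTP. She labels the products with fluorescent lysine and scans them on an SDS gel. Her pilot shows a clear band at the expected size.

Does this call for specially cleaned components? It would if the reaction had to obtain CTP from CDP through the NDK it had just translated. Host NDK would then bypass the gene, and I would omit trigger factor, a stubborn source of that activity, before cleaning the other proteins and ribosomes.

But her feed already includes CTP. Transcription runs without help from the encoded enzyme, and the gel reports newly incorporated label. Any host kinase is unlabelled and the same in every tube. I can use the normal expression comparison.

1. I will check that all three templates are intact, quantify them and use equal molar amounts, so that DNA input does not decide the ranking.

2. I will make one master mix from the existing stocks, trigger factor included, and set up three separate reactions per construct. A no-DNA tube will reveal background bands, and a familiar template will show that the mixture works.

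3. I will incubate everything together at 37°C for her usual reaction time and stop all tubes at once.

4. I will treat the samples with RNase to remove labelled tRNA, denature them and load equal volumes. A dilution series of one sample will tell me whether the scan is in its linear range.

5. I will measure each full-length band and subtract local background. The coding sequence is identical across constructs, so the number of lysines is too, and I can compare intensities directly.

6. I will report each mean and spread relative to her current leader. If the best two are close compared with the scatter, I will repeat them on another day before choosing.

Extra columns and detergent washes would take time and could weaken the very bands I need to measure. The mixture in the freezer is suitable, and I can start today.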